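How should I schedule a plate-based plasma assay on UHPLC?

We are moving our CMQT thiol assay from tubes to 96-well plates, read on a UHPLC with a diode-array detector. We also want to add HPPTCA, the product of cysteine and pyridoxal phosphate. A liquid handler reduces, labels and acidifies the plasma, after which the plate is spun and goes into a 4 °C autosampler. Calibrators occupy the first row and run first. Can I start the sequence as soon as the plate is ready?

No. Leave the sealed, acidified plate at room temperature for five hours before it enters that autosampler.

Ordinary thiols take up CMQT in minutes, but HPPTCA has its sulfur inside a ring. It reacts with the spare reagent only after acid is added, probably because acid opens the ring. Its signal builds for roughly five hours and is then steady for at least 48. A faster instrument does not change this. Your first row would run barely labelled, flattening the calibration line and inflating later wells, while cysteine would look fine throughout.

Program every well, including calibrators, this way.

1. Combine 50 µL plasma, 50 µL of 0.2 M phosphate at pH 7.4 and 5 µL of 0.25 M TCEP, and allow 15 minutes.
2. Dispense 10 µL of 0.1 M CMQT and allow five minutes.
3. Dispense 10 µL of 3 M perchloric acid, seal, and park the plate for five hours without cooling, neutralization or cleanup.
4. Pellet the protein. The tube setting is 12,000 × g for ten minutes at 4 °C, so validate a substitute within your plate's rating.
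5. Scale your gradient from the conventional C18 conditions, which are 0.1 M trichloroacetic acid at pH 1.7 with 11–40% acetonitrile over eight minutes. Monitor 355 nm, where HPPTCA appears ahead of the aminothiols.
6. Calibrate peak height using pooled plasma spiked at 1–100 µM, less the unspiked signal. Use HPPTCA stock kept dark at 4 °C for no more than four hours.

The five-hour figure comes from a single laboratory, so inject one room-temperature preparation hourly and again next morning to find your own plateau. Repeat that whenever temperature, acidity or CMQT excess changes. On the new column, also make sure that cysteine, cystine and pyridoxal phosphate, each prepared alone, give nothing at HPPTCA's retention time.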